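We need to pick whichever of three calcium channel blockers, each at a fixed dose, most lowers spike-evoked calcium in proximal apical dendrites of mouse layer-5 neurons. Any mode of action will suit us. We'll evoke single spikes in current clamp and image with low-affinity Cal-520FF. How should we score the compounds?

Dye saturation is the usual worry, but a low-affinity indicator has ample range for single spikes.

A subtler issue is that a drug can affect two steps leading to one readout, so its target gets credit for both. Endocytosis inhibitors, for instance, can reduce DNA particles' attachment to cells, overstating how much entry was blocked. In your dendrites, T-type blockers can shrink the spike, while N-type block can widen it through lost BK potassium channel activation and raise calcium. Reports are mixed, so assigning channel shares would require checking the local spike and retesting with BK blocked.

But that error requires an attribution, and you are making none. Calcium lowered through a smaller spike still counts. Calculate 1 − drug/control in each cell, choose the largest mean reduction, and report it as the compound's net effect.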